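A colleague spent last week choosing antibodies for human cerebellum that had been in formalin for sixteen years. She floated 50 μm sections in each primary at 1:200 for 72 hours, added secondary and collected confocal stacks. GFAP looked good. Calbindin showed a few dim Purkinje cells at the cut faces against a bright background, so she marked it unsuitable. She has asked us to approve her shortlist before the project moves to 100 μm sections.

Give the calbindin antibody a second 72-hour incubation in freshly prepared solution before striking it off. Keep it at 1:200, shaking at 4 °C. In tissue fixed this long, dim staining at the faces resembles epitope loss, but the antibody may have been depleted or slowed by cross-linking. One or two extra rounds often recover the interior without retrieval or clearing.

She should start with new sections and expose them to ultraviolet light in PBS for 18–24 hours, since that bright background can conceal weak labeling. Have her run one, two and three rounds on neighboring sections, with no-primary controls, and image them identically. She can then plot background-subtracted intensity against depth and keep the shortest schedule that shows well-formed Purkinje cells evenly throughout. Failure after three rounds would justify a different calbindin antibody.

For the 100 μm work, she should begin with three primary rounds and two fresh two-hour secondary rounds. Support for this is mostly qualitative and from thinner sections, so the depth check needs repeating there.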